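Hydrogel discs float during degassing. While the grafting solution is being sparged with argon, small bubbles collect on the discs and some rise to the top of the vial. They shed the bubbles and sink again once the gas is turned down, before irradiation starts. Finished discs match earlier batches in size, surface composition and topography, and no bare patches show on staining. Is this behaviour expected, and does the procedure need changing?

Yes, this is expected, and the procedure does not need changing. A hydrogel is mostly water and only slightly denser than the solution around it, so a few clinging argon bubbles are enough to lift a disc. When you turn the gas down, the bubbles detach and the disc sinks again.

Bubbles would matter if they stayed on during irradiation, when they could keep solution off the surface and leave round, ungrafted spots. Yours are gone by then, and the even staining and matching size, composition and topography show that the finished discs are unaffected.

Keep your present sparging time and flow, since reducing them just to stop the floating could leave more oxygen behind and inhibit grafting. Weights or holders are also unnecessary and could mask part of the surface.

Before switching on the lamp, just glance at the vial to confirm that the discs are submerged, free of bubbles and not lying on top of one another. If one ever stays afloat, a gentle tap or swirl with the vial still sealed should bring it down. A line in the protocol saying that discs may float during sparging and should settle before irradiation will save the next person from wondering.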